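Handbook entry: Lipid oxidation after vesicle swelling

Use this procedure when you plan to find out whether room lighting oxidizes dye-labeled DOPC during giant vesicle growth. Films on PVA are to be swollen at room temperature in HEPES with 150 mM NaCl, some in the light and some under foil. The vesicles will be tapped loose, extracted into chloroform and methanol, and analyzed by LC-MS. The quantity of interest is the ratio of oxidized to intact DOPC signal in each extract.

Tapping is suitable for this assay. At this salt level, DOPC grows on PVA as attached, crowded hemispheres and comes away in clusters when tapped, so anyone who needs isolated vesicles should pipette gently just above the film. Here every membrane is dissolved before measurement, and clustered lipid enters the extract just as other lipid does.

1. Spin coat plasma-cleaned glass with 5% PVA (molecular weight about 145,000) and dry it for 30 minutes at 50°C. This provides the support for swelling.
2. Spread the same amount of labeled DOPC on each coverslip, using one stock, so that all samples start with the same level of oxidation.
3. Dry under vacuum in the dark for at least two hours to remove the solvent.
4. Add 1 ml of buffer and swell for an hour. Keep the lit and covered chambers at the same temperature, so that only the lighting differs. Include a chamber without lipid to reveal background signals.
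5. Tap each chamber to release the vesicles, and move 0.8 ml into a glass tube. Take any clumps along, because they are part of the sample.
6. In a fume hood, add 2 ml of methanol and 1 ml of chloroform, then vortex. This makes a single phase and dissolves the membranes.
7. Add another 1 ml of chloroform and 1 ml of water, mix, and centrifuge briefly. The phases separate, with the lipid in the lower one.
8. Collect the lower phase and dry it under nitrogen, away from light, to limit further oxidation.
9. Redissolve the lipid in the injection solvent and run the LC-MS. Divide the oxidized DOPC signal by the intact DOPC signal to allow for differences in recovery, and report that ratio for the lit and covered chambers.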